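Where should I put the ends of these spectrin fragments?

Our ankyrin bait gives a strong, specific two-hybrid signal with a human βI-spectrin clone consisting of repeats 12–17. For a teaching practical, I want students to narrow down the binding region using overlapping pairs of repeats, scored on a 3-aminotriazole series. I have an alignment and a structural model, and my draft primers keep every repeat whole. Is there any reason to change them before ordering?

Order them as drafted. Starting inside a domain is useful when that domain may carry an element that suppresses binding, as the first helix of the second calponin-homology domain can in N-terminal β-spectrin preys. Your clone covers repeats 12–17, so it lacks that region entirely, and it already binds strongly. Whole repeats give your fragments the best chance of folding, while overlapping pairs preserve sites that cross a junction. Run the parent clone and empty vectors alongside them, and check expression of any pair that scores negative.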